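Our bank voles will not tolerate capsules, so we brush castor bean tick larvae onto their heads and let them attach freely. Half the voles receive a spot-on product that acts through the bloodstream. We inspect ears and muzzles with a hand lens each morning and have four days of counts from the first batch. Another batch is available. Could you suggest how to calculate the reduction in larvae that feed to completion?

House each vole in the next batch alone in a wire cage over water, and base efficacy on the replete larvae you recover. Changes in lens counts can exaggerate protection because fur conceals feeders, dead larvae linger, and newly noticed larvae offset departures. Your first batch therefore describes attachment only.

Infest about ten treated voles and ten concurrent controls equally. Starting that day, check the trays twice daily for at least four days and until feeding ends, sorting flat from replete larvae. Compute 100 × (C − T) / C, where C is the control mean and T the treated mean of replete larvae per vole. Repeat with nymphs after allowing about eight weeks for molting.

Report how many voles yielded survivors and measure plasma drug in all treated animals, since one poor application could explain every survivor. All controls should yield replete larvae. Free ticks can be groomed off and eaten, so compare the proportion accounted for between groups. The bias in lens counts is uncertain for this design, but recording both measures will reveal it.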